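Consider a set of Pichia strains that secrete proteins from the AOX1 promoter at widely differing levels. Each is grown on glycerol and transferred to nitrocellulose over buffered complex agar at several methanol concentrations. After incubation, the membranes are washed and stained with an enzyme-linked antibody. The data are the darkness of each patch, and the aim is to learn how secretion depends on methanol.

Each patch gets its color from protein accumulated over hours, detected by a reaction with a ceiling. Let S be the fully induced secretion rate, f the fraction of that rate at a given dose, t the incubation time, and C the amount of protein that saturates the stain. Roughly,

relative darkness = min(1, S × f × t / C).

Expecting a blank without methanol assumes that f is zero, but leaving glycerol probably makes it slightly positive. Once S exceeds C/(f × t), even the uninduced patch is maximal, and no intermediate dose can look different. With small S, darkness can follow induction, at roughly 0.05–0.2% methanol.

The design follows from this. Obtain a negative control by making S zero with an empty-vector strain. Show dose dependence by reducing S with a weak secretor. Compare saturated strains by Western blotting serially diluted supernatants from density-matched cultures.

This model is untested and the supporting observations are sparse. Check your strongest strain without methanol, isolated from vapor, and pilot shorter incubations.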